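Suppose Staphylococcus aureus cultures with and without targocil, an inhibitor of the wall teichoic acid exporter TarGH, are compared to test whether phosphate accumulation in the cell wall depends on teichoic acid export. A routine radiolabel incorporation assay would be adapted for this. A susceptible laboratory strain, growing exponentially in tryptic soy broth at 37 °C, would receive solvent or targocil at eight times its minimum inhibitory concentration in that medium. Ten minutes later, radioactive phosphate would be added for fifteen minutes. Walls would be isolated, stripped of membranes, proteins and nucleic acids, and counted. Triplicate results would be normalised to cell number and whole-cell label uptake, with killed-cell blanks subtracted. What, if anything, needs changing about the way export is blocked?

The block needs to be in place before labelling, and its side effects must not mimic the result you are testing. Your dose is eight times the inhibitory concentration measured in the same broth, which already allows for binding to medium components. TarGH sits in the cytoplasmic membrane, and ten minutes should be ample for a small inhibitor to reach it. Polymer exported before treatment could still be attached afterwards, but it would have been made before the label arrived. Resistant mutants cannot take over in twenty-five minutes, which is about one doubling.

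Targocil also slows growth and could reduce phosphate uptake, lowering wall counts for a general reason. The short exposure limits this, and your normalisation to cell number and whole-cell uptake addresses it. Any solvent effect is shared by the control, and killed-cell blanks account for passive binding of label.

Blocking export also leaves teichoic acid precursors on the inner face of the membrane. These could contaminate a crude envelope preparation and hide a decrease, but they are lipid-linked, so stripping membranes should remove them along with phospholipids and lipoteichoic acid. Your removal of nucleic acids deals with the other large labelled pool.

Those trapped precursors tie up undecaprenyl phosphate, the carrier also needed for peptidoglycan, so wall synthesis is expected to slow. That would be a serious confound if you were labelling with a sugar or amino acid. Mature peptidoglycan has no phosphate in its repeating structure, however, and the covalently bound phosphate in these walls is overwhelmingly teichoic acid and its linkage unit. Making less peptidoglycan therefore removes no separate labelled product. It could reduce attachment sites, but the polymer needing those sites is already held upstream at the exporter. Targocil can also suppress autolysis, but that would tend to retain wall label, so it would not create a false decrease.

An inhibitor of an earlier step, such as TarO, would spare the carrier, but it would test synthesis instead of export. Genetic depletion of TarGH would act more slowly and allow more secondary changes.

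Nothing about the export block needs changing. Go ahead with targocil at the planned dose and timing, and read a fall in normalised wall label as evidence that phosphate incorporation depends on export.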